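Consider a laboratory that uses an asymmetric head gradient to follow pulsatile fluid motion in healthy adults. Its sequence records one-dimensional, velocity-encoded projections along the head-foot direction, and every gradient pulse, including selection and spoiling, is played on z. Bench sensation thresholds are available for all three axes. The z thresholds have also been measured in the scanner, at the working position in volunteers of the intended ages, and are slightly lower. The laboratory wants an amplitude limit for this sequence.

A stimulation limit must cover the axes that a sequence actually switches. In asymmetric head coils, the one that transfers least reliably from the bench can be the left-right axis, which stimulates the face. Its threshold rises sharply with footward placement and with age, so agreement on another axis cannot vouch for it. A sequence that drives it needs direct measurements with imaged positions and representative volunteers.

Here every pulse is on z. The left-right winding produces no changing field, and its threshold does not enter the calculation. The ordinary procedure is therefore sufficient.

Fit the scanner's felt and unfelt responses on z by logistic regression, retaining volunteers who reached maximum output without sensation. With logit(P) = β0 + β1τ + β2G, where τ and G are zero-to-peak rise time and amplitude, the median is G50 = −(β0 + β1τ)/β2. Evaluate it at the sequence's rise times and apply the site's customary margin, since half of people feel the median. Record the result as a limit for this z-only sequence.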